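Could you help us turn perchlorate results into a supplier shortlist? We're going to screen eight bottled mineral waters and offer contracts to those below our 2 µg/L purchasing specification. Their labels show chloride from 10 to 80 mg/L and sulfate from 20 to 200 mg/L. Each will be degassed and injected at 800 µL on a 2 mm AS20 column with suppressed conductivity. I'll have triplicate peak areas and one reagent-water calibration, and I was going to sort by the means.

Each concentration comes from comparing a peak in mineral water with peaks in pure water, which assumes equal response in both. In drinking water, 800 µL injections can read 30–45% low near 1 µg/L. If your brands lose different amounts, sorting could reward the wrong supplier.

Findings vary between laboratories, and the loss isn't established for these waters, so build the shortlist this way.

1. Run each brand with and without a 2 µg/L spike, alongside a 2 µg/L standard, in triplicate at 800 µL.
2. Calculate 100 × (spiked − unspiked area) / standard area. Accept readings uncorrected at 85–115%.
3. For other brands, try 500 µL, with a quantification limit around 1.5 µg/L, and retest.
4. If needed, try barium/silver/hydrogen cartridges, including a treated blank, standard and spike. Send remaining failures for mass spectrometry.

Don't rank readings below about 1 µg/L, which can be off by half. Shortlist the brands that read under specification with acceptable recovery and a calibration spanning 2 µg/L.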